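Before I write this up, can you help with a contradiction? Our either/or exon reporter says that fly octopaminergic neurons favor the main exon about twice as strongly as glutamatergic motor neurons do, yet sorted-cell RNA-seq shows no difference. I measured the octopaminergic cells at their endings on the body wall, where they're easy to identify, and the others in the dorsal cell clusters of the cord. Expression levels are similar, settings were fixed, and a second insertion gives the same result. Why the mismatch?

The likeliest explanation is that you compared terminals with cell bodies, so cell type is confounded with compartment. In larval fly motor neurons, either/or reporters can favor the main exon more strongly at terminals, even though the fluorophores are soluble. The cause is unknown, and it may not hold for every gene. A second insertion would share that bias, so the RNA-seq may well be right.

Measure both cell types in both places in the same filleted larvae. The octopaminergic somata lie along the ventral midline of the cord and can be identified with Tdc2-GAL4 or anti-Tdc2. On muscles 12 and 13, you can compare their type II endings with neighboring glutamatergic type I boutons. If the gap disappears within each compartment, report the soma comparison.

Imaging bias is the next candidate, since small boutons are sensitive to background errors and depth in the cord attenuates the colors unequally. Subtract local background in each channel, and mount the cord so that the somata being compared lie at similar depths. A reporter with the fluorophores swapped helps here: a color artifact reverses the terminal shift in main:minor ratio, while an exon-linked shift keeps its direction. Background errors in the dim channel can survive the swap, so also vary your background estimate.

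If a difference survives between somata, run RT-PCR on the reporter and endogenous transcripts from sorted cells. A difference in reporter RNA alone suggests that the construct lacks some native regulation, while no difference in either points to the proteins, which the same swap would test. I would hold off on claiming cell-specific splicing for now.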